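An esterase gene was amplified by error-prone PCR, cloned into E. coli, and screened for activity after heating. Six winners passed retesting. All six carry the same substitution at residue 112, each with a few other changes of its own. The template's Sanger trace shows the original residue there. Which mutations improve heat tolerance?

Winners descend from library molecules. Sanger sequencing can miss template variants below roughly 15–20%, and an amplification or cloning bottleneck can raise one to a high library frequency, f. Its descendants gain different errors, so they look independent.

If neutral, it appears in each winner with probability f, and in all six with probability f^6. For f = 0.9, that is 53%.

Interpreting recurrence therefore requires f, which the template cannot supply. Sequence about four random, unscreened library clones. If they also carry the substitution, treat it as probable background and prioritize the other changes.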